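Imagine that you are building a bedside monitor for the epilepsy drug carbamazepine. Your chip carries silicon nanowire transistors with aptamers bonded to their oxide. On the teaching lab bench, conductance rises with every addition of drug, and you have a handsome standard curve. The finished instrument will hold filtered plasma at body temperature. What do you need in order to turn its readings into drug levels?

Begin by measuring the curve again at 37 °C in filtered plasma, and find out which way it goes. Include 21, 25, 30 and 35 °C to locate any dead zone. Use one chip throughout, start from steady baselines, and give each rising dose about fifteen minutes. Run three replicates and a strand that does not bind.

Why won't subtracting a warm blank do? This drug is neutral, so the wire senses it through the movement of charged DNA. Think of a hand catching a ball. An open hand closes, a fist must open, and a cupped hand barely moves. All three end up holding the ball. Temperature can decide which hand you start with, and no subtraction turns closing into opening.

Now fit S = Smax·c/(K + c), where S is the signed change, Smax its plateau and K the half-saturating concentration. Below saturation, your body-temperature constants give c = K·S/(Smax − S).

Direct evidence for such reversals is narrow and comes from another kind of transistor. Your temperature series tells you whether this chip has one.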